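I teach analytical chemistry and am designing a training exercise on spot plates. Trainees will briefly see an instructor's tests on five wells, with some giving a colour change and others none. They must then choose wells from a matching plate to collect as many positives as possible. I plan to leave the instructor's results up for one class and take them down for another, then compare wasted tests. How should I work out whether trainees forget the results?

Look at each trainee's selections before reading anything into the class means. In timed grid searches, roughly one adult in seven habitually duplicates a hidden demonstration, unsuccessful choices included. Pooled errors then give the impression that everybody's memory is fading, though these people have every position right. Whether this carries over to spot plates is unknown, so check for it.

Assign trainees to conditions at random, with equal time and identical directions. Show plates with each number of positives from zero to five equally often. Tally neglected positives and retested negatives separately. Using only demonstrations that include a negative, flag anyone who duplicates the complete selection at least half the time, and compare the flagged fractions between conditions.

A flag identifies the behaviour only. The trainee may think you want the demonstration recited, or may be struggling to retain the colours.

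Where flags are rare in both conditions, summarise each error type by its mean, without attributing the difference to forgetting, because inexact copying can go unflagged. Where they are frequent in either, present everyone's results together and the flagged trainees' results separately.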